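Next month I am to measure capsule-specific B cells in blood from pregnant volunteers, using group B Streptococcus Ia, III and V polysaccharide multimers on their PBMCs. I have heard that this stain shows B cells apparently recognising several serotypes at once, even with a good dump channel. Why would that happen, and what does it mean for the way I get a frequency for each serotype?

I would normally accept every double-positive B cell, but two colours don't prove binding through the B cell receptor. Siglecs, especially Siglec-9, cause part of the multi-serotype staining, probably by binding capsular sialic acid. I'll pre-block with 10 µg/mL anti-Siglec-9, expecting a reduction with some cells left over. I'll count only cells showing their serotype's two colours and no others. That gate already rejects multi-serotype cells, so to learn whether blocking alters my frequencies, I'll divide one sample into unblocked, isotype-treated and blocked tubes.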